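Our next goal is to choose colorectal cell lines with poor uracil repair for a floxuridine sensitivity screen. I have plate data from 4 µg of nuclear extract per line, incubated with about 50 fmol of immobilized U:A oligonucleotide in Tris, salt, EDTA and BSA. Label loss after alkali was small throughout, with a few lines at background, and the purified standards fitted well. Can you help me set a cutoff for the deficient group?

Remeasure before setting a cutoff, because the lowest lines may have perfectly good glycosylase. At 4 µg, with so little DNA in the well, other nuclear proteins probably occupy the substrate. Your ranking could reflect those proteins or stray genomic DNA, and purified standards would reveal neither.

First, supplement every reaction, calibrators included, with nonspecific DNA to draw those proteins away. Herring sperm DNA at 1 µg/ml is the starting point. Adjust it at your top load to the least that maximizes cleavage without affecting calibration.

Second, assay each line at several loads up to 4 µg. Convert retained label to enzyme units and keep only the range in which doubling protein doubles units.

Third, challenge any line that remains low, since the interference may vary between lines. Follow its extract with excess purified UNG before alkali treatment. Cleavage should equal that in wells that never saw extract.

Finally, rank lines by units per microgram across independent extracts. Take the reproducibly low ones into the drug screen, with high ones for comparison.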